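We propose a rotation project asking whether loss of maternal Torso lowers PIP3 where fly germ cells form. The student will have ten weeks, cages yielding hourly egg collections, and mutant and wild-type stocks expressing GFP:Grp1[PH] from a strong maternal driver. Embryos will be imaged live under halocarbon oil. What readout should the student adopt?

My concern as reviewer is that success depends on seeing a heavily expressed reporter leave a site. When its preferred partner runs short, a reporter may settle for others, and the site stays lit.

Whether that is the mechanism here is unknown, but this sensor does persist at the poles of torso mutants, sometimes over a broader area. A student judging whole embryos could report that PIP3 is unchanged, or even increased.

The readout should be each pole bud's membrane intensity divided by its cytoplasmic intensity, followed through mitosis. Cross in a histone marker, stand embryos posterior end down, and acquire a 20 µm stack every 30 seconds. Average the buds within each embryo and plot the five minutes up to cycle 10 metaphase. Commit beforehand to testing at metaphase, because the sparse evidence available puts the decrease there, with none detectable 150 seconds sooner.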